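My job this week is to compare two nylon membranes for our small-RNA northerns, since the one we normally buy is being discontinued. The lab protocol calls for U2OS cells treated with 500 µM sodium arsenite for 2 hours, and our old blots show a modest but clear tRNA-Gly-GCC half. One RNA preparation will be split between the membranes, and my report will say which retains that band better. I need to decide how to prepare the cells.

I should use arsenite as the protocol says. The choice of stressor becomes a problem when halves are taken as evidence of oxidation, because arsenite cleavage persists despite the antioxidant N-acetylcysteine. For that question I would use 100 µM menadione for 2 hours, whose effect the antioxidant abolishes. Here the halves are just test material for two membranes, and their cause has no bearing on the answer. Labs report mixed results with these treatments, so I will confirm the band in one aliquot, then load equal amounts for both membranes.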